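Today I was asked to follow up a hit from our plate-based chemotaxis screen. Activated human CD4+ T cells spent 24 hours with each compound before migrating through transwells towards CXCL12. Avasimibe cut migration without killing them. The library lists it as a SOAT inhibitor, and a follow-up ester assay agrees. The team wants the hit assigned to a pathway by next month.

I must rerun the transwells with pactimibe and eliglustat beside avasimibe and vehicle, measuring plasma membrane ceramide and hexosylceramide throughout. The library annotation omits that avasimibe also curbs glucosylceramide synthase in such cells, increasing ceramide and depleting hexosylceramide much like D-PDMP. That inhibitor is itself unselective, hence eliglustat as my synthase control. Whether this affects migration is untested. Should pactimibe alone mimic the hit, at equal ester loss and with normal sphingolipids, I'll assign SOAT. Mimicry by eliglustat alone points to the synthase, and mimicry by both leaves both pathways in play.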